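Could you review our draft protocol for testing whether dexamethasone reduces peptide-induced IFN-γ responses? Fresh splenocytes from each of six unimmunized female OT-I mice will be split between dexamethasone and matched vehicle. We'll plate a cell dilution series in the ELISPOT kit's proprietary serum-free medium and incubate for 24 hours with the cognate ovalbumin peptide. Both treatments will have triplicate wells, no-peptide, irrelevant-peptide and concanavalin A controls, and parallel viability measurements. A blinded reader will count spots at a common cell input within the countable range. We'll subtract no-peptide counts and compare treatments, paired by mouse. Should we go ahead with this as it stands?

My first concern is whether there will be a response to suppress. A 24-hour IFN-γ ELISPOT normally relies on primed cells, and these mice are unimmunized. Naive CD8 cells make IFN-γ much less readily than effectors do. However, most CD8 cells in an OT-I spleen recognize this peptide, and some have a memory phenotype even without immunization. A well of 100,000 splenocytes should hold on the order of 10,000 specific cells, so even one percent responding would give about 100 spots. The dilution series covers the uncertainty in that fraction, and the peptide loads directly onto H-2Kb, so presentation shouldn't be limiting.

Next I wonder about the undisclosed medium. Some serum-free formulations contain glucocorticoid, which could narrow the difference from vehicle. But this one is sold to support T cell cytokine responses, making a strongly suppressive steroid level implausible. Dexamethasone needs no serum to enter cells and bind its receptor, and both arms share the same medium.

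Dexamethasone can also kill lymphocytes, so fewer spots could partly reflect fewer surviving cells. The parallel viability measurements will show any substantial loss, and the stated question is whether the response falls, which doesn't require settling the mechanism. Some secretion may begin before the drug takes full effect, but glucocorticoids alter transcription within hours, and these largely naive cells are slow to start producing IFN-γ.

For the analysis, comparing at a common countable input avoids both merged spots and density differences between arms. The no-peptide and irrelevant-peptide wells cover background and specificity in each treatment, and pairing by mouse correctly treats the six animals as the replicates.

I don't see a remaining risk large enough to justify changing the protocol, so I would go ahead as it stands.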